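How can an inhibitor of sulfide production make bacteria release more sulfide? I have been reading about aminooxyacetate, which attacks a cofactor shared by several enzymes. It probably disables some that consume sulfide, while other producers keep working. What I take from this is that a drug's effect sums everything it disturbs, whatever the label says.

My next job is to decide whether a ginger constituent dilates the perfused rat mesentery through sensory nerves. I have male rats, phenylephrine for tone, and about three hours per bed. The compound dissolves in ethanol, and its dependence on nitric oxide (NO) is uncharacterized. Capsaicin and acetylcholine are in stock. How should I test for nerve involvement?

My instinct is to desensitize with capsaicin and subtract, which would assign any collateral loss to the nerves. Capsaicin corresponds to aminooxyacetate, and endothelial NO synthesis to the bystander enzymes. The direction differs, though. Those enzymes oppose the measured output, whereas NO promotes mine, so if the compound acts through NO, I would overestimate the neural part.

The link here is a signal between cells. Capsaicin releases the peptide CGRP, which almost shuts off stimulated NO production within an hour. I can't rely on normal acetylcholine relaxation, because prostanoids fill the gap.

I will therefore assay NO in companion beds before capsaicin and at the compound's dosing time, using 10 µM indomethacin, 70 mM KCl and 100 nM acetylcholine. For the compound, I will compare capsaicin with vehicle at matched tone, under indomethacin plus 100 µM nitro-L-arginine given for at least 45 minutes. A surviving difference supports nerves. If it disappears, NO loss could explain it, although nerves and NO might act in series.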